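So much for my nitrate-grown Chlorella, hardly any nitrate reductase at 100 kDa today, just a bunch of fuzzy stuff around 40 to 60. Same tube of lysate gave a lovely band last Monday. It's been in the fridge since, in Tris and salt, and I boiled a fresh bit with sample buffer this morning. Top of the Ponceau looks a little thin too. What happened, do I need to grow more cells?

Proteases most likely chewed it up in the fridge. Nitrate reductase is easily cut between its domains, which fits the 40 to 60 kDa fragments and the thin top of the Ponceau. That tube can't be rescued.

You only need more cells if you have no frozen pellet or sample boiled last Monday. If you do have one, run it beside the fridge lysate, and a restored 100 kDa band will confirm the cause.

Otherwise, grow a fresh nitrate culture and harvest a few hours into the light. Lyse on ice with protease inhibitor cocktail containing leupeptin, plus 1 mM EDTA and 1 mM fresh PMSF. Boil in sample buffer straight away and keep single-use aliquots at −80 °C, along with a couple of spare pellets.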